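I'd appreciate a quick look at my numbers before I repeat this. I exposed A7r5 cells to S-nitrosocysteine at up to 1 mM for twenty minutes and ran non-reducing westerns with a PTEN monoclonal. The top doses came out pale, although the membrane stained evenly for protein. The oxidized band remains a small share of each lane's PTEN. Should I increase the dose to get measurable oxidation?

Pale PTEN in evenly loaded lanes may be the oxidation you want. S-nitrosocysteine can produce a form the antibody scarcely sees, which your band share undercounts. Keep your doses, divide each reduced band by total protein to get R, and graph percent loss as 100 × (1 − R_dose/R_untreated).

Since antibodies may differ, verify this by giving matched lysate portions vehicle, 20 mM DTT or 20 mem-free mM ascorbate. Look for recovery with DTT but none with ascorbate that passes a positive control, which suggests a disulfide. If DTT fails too, consider protein loss, irreversible oxidation or incomplete reduction.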